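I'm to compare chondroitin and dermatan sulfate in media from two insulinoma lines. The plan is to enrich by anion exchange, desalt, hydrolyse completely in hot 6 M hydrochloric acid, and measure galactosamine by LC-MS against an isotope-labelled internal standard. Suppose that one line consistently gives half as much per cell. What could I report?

I'm putting a mixed concentrate through a cleavage reaction, so I should ask whether its other components could suppress cleavage and fake a low value. Anion exchange does collect nucleic acids from medium. In a chondroitinase ABC digest they can inhibit the enzyme, leaving octasaccharide remnants where hexasaccharides are expected, and I would need a nuclease first or a wider search.

But that problem needs an enzyme to inhibit, and this plan cleaves with a vast excess of acid. Nucleic acids won't stop it, and they yield no galactosamine themselves. I'll follow the plan unchanged, and would report about half as much galactosamine-containing material per cell in that line's glycosaminoglycan fraction.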